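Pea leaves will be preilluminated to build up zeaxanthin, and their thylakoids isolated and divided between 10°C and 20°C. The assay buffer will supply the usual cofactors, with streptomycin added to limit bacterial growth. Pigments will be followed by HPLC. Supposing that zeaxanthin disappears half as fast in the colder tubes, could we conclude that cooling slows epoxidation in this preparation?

An additive with one job sometimes alters a second process feeding the readout. Catalase, added to honey to destroy peroxide, also weakens the antibacterial action of methylglyoxal. Streptomycin invites similar doubt, because in leaves it slows epoxidation even when Fv/Fm matches controls, and despite the epoxidase being nuclear-encoded.

That effect appears indirect, however, possibly arising from blocked photosystem II repair in living tissue. Your drug first meets the membranes after isolation, and it does not inhibit the epoxidase in isolated thylakoids. The ordinary conclusion would stand, so proceed as drafted.

1. Split each preparation between the two temperatures, using the same buffer.
2. Take a starting sample and several timed samples for HPLC.
3. Compare initial epoxidation rates across independent preparations, and attribute a reproducible difference to temperature.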